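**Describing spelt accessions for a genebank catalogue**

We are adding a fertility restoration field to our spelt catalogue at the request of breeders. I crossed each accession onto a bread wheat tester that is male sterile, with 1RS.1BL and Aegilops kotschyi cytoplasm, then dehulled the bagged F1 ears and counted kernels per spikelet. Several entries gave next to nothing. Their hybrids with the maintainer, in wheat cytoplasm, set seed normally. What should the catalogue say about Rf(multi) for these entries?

**Accepted answer**

List them as "undetermined" and classify them after a backcross to the maintainer. In wheat, a parent whose F1 is almost sterile in this cytoplasm can prove to be a normal restorer in the following generation, although the plants still have only one copy of its 1BS. Publishing "absent" or "weak" now could misdirect breeders for years. The good seed set in wheat cytoplasm tells you that cytoplasm matters to the failure, but leaves open whether the spelt's allele is at fault.

Start by pollinating each affected F1 with the 1RS.1BL maintainer. The F1 has to be the mother so that the kotschyi cytoplasm is passed on. Because the maintainer contributes no intact 1BS, any that you find in the offspring came from the spelt.

Next, find the 1B + 1RS.1BL offspring by chromosome banding or with markers checked on both parents. Eggs transmit the two chromosomes normally, so about half should be suitable. Growing an F2 would not replace this work, since poor transmission of nonrestoring pollen can leave almost no sterile plants.

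Raise the selected plants together with three references: a known restorer in single dose, the sterile tester and wheat-cytoplasm material. Bag ears ahead of flowering and record kernels per spikelet separately for each plant.

Enter "functional restorer" where seed set resembles the single-dose reference, usually near 2 kernels per spikelet. Enter "nonrestoring" only where sterility continues through additional backcrosses and is confirmed with a second tester. Name the tester in the record, and advise users to try their own intended hybrid, because a working allele does not guarantee a fertile F1.

Recovery is the result to expect first, but it is known from a narrow range of greenhouse-grown wheats and its cause has not been identified. Some of your spelts may truly be nonrestorers, and these crosses are how you will find out which.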